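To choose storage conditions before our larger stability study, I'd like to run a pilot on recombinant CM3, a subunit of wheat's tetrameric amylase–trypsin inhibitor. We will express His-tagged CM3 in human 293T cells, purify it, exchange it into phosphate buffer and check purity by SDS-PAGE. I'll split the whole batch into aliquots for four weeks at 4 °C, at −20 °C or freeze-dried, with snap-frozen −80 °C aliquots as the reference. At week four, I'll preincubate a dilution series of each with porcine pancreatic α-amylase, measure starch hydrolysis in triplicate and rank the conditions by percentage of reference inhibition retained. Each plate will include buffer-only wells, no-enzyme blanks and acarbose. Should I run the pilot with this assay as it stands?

I want to rank storage conditions by inhibition retained, so I need the reference to inhibit the enzyme measurably in the first place. No-enzyme blanks cover background, buffer-only wells define full activity, and the dilution series protects against saturation. Acarbose shows that the enzyme can be inhibited, but it tells me nothing about CM3.

Could the expression system matter? Human cells can form the disulphides this protein needs if it enters the secretory pathway, although the tag or non-native processing could interfere. SDS-PAGE will show purity without establishing function. Phosphate can shift pH on freezing, but any resulting damage is part of what I want to compare.

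The larger issue is where the expectation of inhibition comes from. In wheat, the activity belongs to a tetramer in which CM3 is assembled with other CM subunits. I am making CM3 alone, in cells that supply none of those partners, and an isolated subunit may have little of the complex's activity. These inhibitors are also selective among amylases, with the tetrameric class generally favouring insect enzymes, so porcine pancreatic amylase adds another uncertainty. Nothing in my plan establishes that this protein inhibits this enzyme.

If the reference gives, say, 3% inhibition with a few points of well-to-well noise, percentage retained becomes noise divided by noise. Triplicates would not rescue it, and I would find out only after committing the whole batch and waiting four weeks. Testing fresh material would take about a day and a small amount of protein.

So I should not start the pilot as it stands. Before splitting the batch, I will run a dilution series of fresh CM3 against the porcine enzyme, with matched buffer controls. If it gives reproducible, dose-dependent inhibition well above the noise, I will proceed with this assay. Otherwise, I will rank the conditions by recovery of soluble, unaggregated CM3 on size-exclusion chromatography and describe the result as physical stability only.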